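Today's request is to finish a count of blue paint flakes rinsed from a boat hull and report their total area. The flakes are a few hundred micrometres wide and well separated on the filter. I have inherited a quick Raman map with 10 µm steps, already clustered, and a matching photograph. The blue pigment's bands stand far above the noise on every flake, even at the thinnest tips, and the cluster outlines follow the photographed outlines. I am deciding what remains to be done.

I will count the connected paint regions and multiply their pixel total by 100 µm². Quick maps can underestimate number, and area even more, when feeble edge spectra drop out of the clusters. That would send me to optical sizing with one longer spectrum per flake. Here the pigment is clear even at the tips, and the outlines agree with the photograph, so the map is adequate. Results differ from one setup to another, so I will look at the overlay again if I am given a paint with weaker bands.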